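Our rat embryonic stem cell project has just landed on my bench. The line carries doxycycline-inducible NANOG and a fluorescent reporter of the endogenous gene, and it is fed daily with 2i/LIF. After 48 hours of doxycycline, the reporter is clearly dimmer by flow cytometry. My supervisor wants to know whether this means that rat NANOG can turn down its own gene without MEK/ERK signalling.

Mouse cells give me a reason to hesitate. In them, CHIR99021 brings phosphorylated ERK back about 8 hours after a 2i feed. Autorepression persists in that medium, yet is lost in serum/LIF with PD0325901 alone. Laboratories differ even on the mouse result, so I must measure what rat cells do.

I'll start by blotting phosphorylated and total ERK at 1, 4, 8, 12, 16, and 24 hours after each feed, loading PD-only and 2i lysates together.

My decisive culture will be serum/LIF with just 1 µM PD. I'll compare it with vehicle, CHIR, both inhibitors, and our usual medium after two passages. Rat cells may differentiate in serum, so I need to confirm that they retain Nanog and induce well. If they don't, I'll keep our medium and titrate PD until suppression lasts.

For each medium, three biological replicates of paired cultures will give 1 − (induced/uninduced), using medians minus background. Losing repression only where ERK stays off would indicate dependence. Independence would require repression to survive 48 hours of demonstrated suppression.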